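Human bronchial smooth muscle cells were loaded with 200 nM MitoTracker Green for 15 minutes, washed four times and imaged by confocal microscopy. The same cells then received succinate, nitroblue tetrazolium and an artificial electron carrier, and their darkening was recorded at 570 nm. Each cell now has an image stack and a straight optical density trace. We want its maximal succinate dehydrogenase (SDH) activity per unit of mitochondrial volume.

SDH supplies the electrons that turn tetrazolium into formazan. Optical density (OD) equals extinction coefficient × concentration × path length, so, after subtracting the succinate-free slope:

rate = (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm).

Dividing by volume density D, which is mitochondrial volume over cell volume, seems to finish the job. However, this MitoTracker Green loading can lower SDH activity despite both washing and the carrier. If a fraction f survives, then:

observed rate/D = f × native rate/D.

A line multiplied by f remains straight, so the traces cannot reveal the loss. No general value of f is established. Treat these rates as probable underestimates, and assay unlabelled sister cultures to obtain native capacity and estimate f.

Same-cell measurements need a label with f near one. Apply matrix-targeted CellLight Mitochondria-GFP for 24 hours, wash, withdraw serum for 48 hours, then image and assay. GFP has no detectable effect on activity, but the evidence is thin, so check against unlabelled cells. Use it throughout, because it gives higher D than MitoTracker Red.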